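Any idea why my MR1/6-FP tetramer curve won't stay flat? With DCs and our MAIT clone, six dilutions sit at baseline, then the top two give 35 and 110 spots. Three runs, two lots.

Your assay is probably fine. With DCs, MR1/6-FP tetramer can stimulate at the highest doses even when it is silent plate-bound. The cause is unknown. Candidates include trace agonist, increased surface MR1, weak recognition of MR1/6-FP by your clone, and endotoxin or aggregates driving DC cytokines, which two lots wouldn't exclude.

Report where the curve rises, use cocultures without tetramer as background, and work within the six clean dilutions, at a dose where 5-OP-RU gives a clear, unsaturated response.

If you need the cause, repeat the top doses with anti-MR1 (26.5, 10 to 20 µg/ml), isotype, clone without DCs (soluble and plate-bound tetramer), and matched streptavidin and buffer. Blocking indicates MR1 recognition without proving that 6-FP is the agonist, and a response without DCs favours direct binding, which tetramer staining can check. If blocking fails, test for endotoxin, spin the stock hard and neutralise IL-12 and IL-18. Prepare 6-FP dilutions first, since trace 5-OP-RU would give the same curve.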